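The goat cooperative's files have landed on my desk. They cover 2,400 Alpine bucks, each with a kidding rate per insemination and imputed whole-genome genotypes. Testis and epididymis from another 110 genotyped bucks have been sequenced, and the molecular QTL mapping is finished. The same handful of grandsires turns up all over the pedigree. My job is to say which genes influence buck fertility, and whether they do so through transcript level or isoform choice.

With so much shared ancestry, I should allow for fertility falling only in homozygotes. I need three scans with a genomic relationship matrix: additive, reference homozygotes versus the rest, and alternate homozygotes versus the rest. I'll merge the last two by smaller P, negating the reference-homozygote effects and skipping homozygote classes below 0.5%.

Suppose the merged scan has taller peaks. Must I return to additive results for S-PrediXcan because its weights assume dosage? No, and doing so would throw away the extra signal. It computes Z = Σ w·z·σ(variant)/σ(prediction), so I can combine dosage weights w with recessive z-scores, scaled by the usual standard deviations. A carrier can mis-splice some transcripts and still breed normally. I'll use the unthresholded recessive results there and in coloc.abf, except at loci that look additive.

I want Bonferroni significance, assessed separately for genes and intron clusters, plus PP.H4 above 0.8 in either tissue. The approach has little validation and its P values may be optimistic, so I'll check inflation between peaks and see whether conditioning on the best colocalized variant removes each signal.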